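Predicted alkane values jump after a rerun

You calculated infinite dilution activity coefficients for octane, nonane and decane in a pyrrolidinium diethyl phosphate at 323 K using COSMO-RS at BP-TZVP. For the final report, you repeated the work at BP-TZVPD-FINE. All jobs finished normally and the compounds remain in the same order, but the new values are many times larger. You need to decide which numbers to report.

Both sets are probably biased. With this anion, FINE tends to overestimate alkanes roughly tenfold while BP-TZVP underestimates them, and agreement on order validates neither.

Recalculate at the cheapest level, BP-SVP-AM1, using AM1 geometries and BP/SVP COSMO single points for solutes and ions. It is usually nearest for hydrocarbons but still low, so allow about a factor of two. Reserve FINE for alcohols, ketones and cyclic ethers.

Results differ among laboratories. Check all three levels against measured alkanes in a diethyl phosphate liquid, and keep whichever minimizes the root mean square of ln(predicted/measured).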